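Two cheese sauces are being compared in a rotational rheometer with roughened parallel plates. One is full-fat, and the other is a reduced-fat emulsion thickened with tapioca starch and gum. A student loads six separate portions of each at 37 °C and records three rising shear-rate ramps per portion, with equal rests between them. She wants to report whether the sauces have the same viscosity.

**Question 1. Does she have eighteen replicate curves per sauce?**

No. Shear can disrupt a thickened emulsion, and its structure may not rebuild during the rest. She has six replicates of each of three successive states. Only curves with the same ramp number share a shear and thermal history.

**Question 2. Why not treat the first ramp as a warm-up?**

It is her closest measurement of the undisturbed sauce. If the reduced-fat sauce starts thicker but breaks down more, later ramps could show a match between products that initially differed. Averaging all three would also shrink that difference.

**Question 3. What should she calculate and report?**

At each shear rate, she should find the mean viscosity for ramp k as (η₁ₖ + … + η₆ₖ)/6, together with the standard deviation across portions. She should compare sauces within each ramp and report each portion's fractional loss from first to third ramp at a common shear rate. Combining ramps is justified only if they agree within the scatter between portions for both sauces.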